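Turbidity assays are meant to rank enzymes that burst bacteria, by how quickly a cloudy suspension clears. I read that a weakened variant can do almost nothing for an hour and then clear it rapidly, possibly because wall damage must accumulate. A run sized for the normal enzyme calls it inactive.

Plaque assays count surviving Toxoplasma parasites by the holes they make in a layer of host cells. Repair-deficient parasites can survive atovaquone but grow too slowly to make holes within the usual week, so they need about twelve days.

Both assays take their stopping time from a vigorous case. Now for my own job.

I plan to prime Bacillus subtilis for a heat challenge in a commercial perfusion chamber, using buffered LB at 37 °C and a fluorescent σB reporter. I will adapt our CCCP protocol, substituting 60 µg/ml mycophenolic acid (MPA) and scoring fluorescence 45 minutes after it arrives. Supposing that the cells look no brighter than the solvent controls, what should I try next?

I would be changing the stimulus while keeping the old clock. Until it gets going, a late response is indistinguishable from an absent one. CCCP is my normal enzyme, MPA may be my sluggish variant, and the 45-minute image is my week-old plaque plate. I could reject a useful inducer, or raise its dose needlessly.

The actual speeds have to be looked up. In a mother machine, 40 µM CCCP gives half-maximal signal in about 20 minutes, and the response passes. MPA at my dose takes about 190 minutes and stays high, probably because it drains energy indirectly, by depleting guanine nucleotides.

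My chamber may differ, so I will keep the dose and image every 10 minutes for at least 10 hours, without heat. If the mean settles above roughly 90% of its full rise, I will score four to six frames on that plateau and apply the heat just afterwards, provisionally 6–8 hours after MPA arrives.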